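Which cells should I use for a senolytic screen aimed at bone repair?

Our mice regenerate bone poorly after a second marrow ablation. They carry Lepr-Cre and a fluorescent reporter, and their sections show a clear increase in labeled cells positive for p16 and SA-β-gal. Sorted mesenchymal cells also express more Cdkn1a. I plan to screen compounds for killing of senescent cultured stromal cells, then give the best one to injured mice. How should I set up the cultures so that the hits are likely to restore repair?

In repeatedly injured marrow, the labeled cells bearing those markers are likely to be mostly adipocytes, which inherit the reporter from their stromal precursors. Your screen could therefore target a cell that contributes little of the signal. Cdkn1a offers no reassurance, as it was measured in a mixed fraction stripped of most mature fat cells.

Before choosing cultures, restain your sections for each marker alongside perilipin and LepR, resolving nuclear ownership in z-stacks. Group labeled cells into adipocytes, LepR-positive stroma lacking perilipin, and others. For every mouse, record each group's density, its percentage positive and its share of all positive cells, then compare with same-sex controls.

A higher percentage within stroma gives you a reason to pursue the screen. If stroma is unchanged while positive adipocytes accumulate, investigate the shift toward fat first.

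This pattern has a narrow evidence base, so let your counts decide. Even marker-positive adipocytes are not necessarily senescent or harmful to healing. Also run colony and osteogenesis assays, since marker-negative stroma may still regenerate poorly.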